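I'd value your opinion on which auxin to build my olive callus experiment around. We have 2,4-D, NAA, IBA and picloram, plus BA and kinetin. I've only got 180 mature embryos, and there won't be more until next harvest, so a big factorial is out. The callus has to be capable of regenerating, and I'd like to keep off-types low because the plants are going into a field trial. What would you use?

I'd build it around IBA. A short IBA induction is an established route to somatic embryos from mature olive embryos, whereas 2,4-D and picloram can give plenty of callus that never regenerates, and prolonged exposure raises the risk of off-types.

Use OMc or half-strength MS with 5 mg/L IBA and 0.5 mg/L BA, in darkness at 25°C. Published protocols generally use 2iP as the cytokinin, so buy some if you can. Culture the radicles separately, as they usually respond better than cotyledons. After three weeks, move them to medium with no hormones or just 0.1 mg/L IBA.

Try 30 embryos each on 5 mg/L IBA, 2.5 mg/L IBA and 2 mg/L NAA, which is my second choice, keeping the cytokinin constant and using several plates per treatment. Hold the other 90 as cool, dry, intact stones for the winner. Score somatic embryo formation at 10 to 12 weeks, since callus size tells you little. I'd only try a brief picloram pulse if all three fail.

To limit off-types, regenerate within a few subcultures and check ploidy before planting. Keep each embryo's line labelled separately, because every seed is a different genotype from the mother cultivar. Growing a few seedlings from the same lot will help you judge how much field variation is simply inherited.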